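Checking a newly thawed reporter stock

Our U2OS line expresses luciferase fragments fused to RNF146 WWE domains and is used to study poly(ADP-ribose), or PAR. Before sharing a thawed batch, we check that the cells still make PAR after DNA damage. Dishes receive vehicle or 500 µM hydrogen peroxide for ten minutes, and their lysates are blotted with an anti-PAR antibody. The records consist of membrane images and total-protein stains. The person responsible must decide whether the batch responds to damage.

Keep the 500 µM dose. Peroxide above roughly 50 µM can suppress light from WWE split-luciferase sensors, which is why luminescence experiments need low doses and a nonbinding mutant control. This check detects PAR with an antibody. The luciferase in the cells contributes nothing to the measurement, so follow the ordinary blot procedure.

1. Seed equal numbers of cells a day ahead for vehicle, peroxide, and peroxide plus PARP inhibitor. Cells consume peroxide, so unequal densities give unequal exposures.
2. Add the inhibitor to its dish an hour before treatment, and give the others matching solvent. This control establishes whether the signal depends on PARP.
3. Dilute peroxide freshly and treat at 500 µM for ten minutes. Dilute stocks deteriorate, and blots need a strong stimulus because they can miss modest PAR increases.
4. Rinse with cold saline and lyse promptly in denaturing buffer containing inhibitors of PARP and the PAR-degrading enzyme PARG. These precautions limit synthesis and loss of polymer during handling.
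5. Load equal protein, run the gel, transfer, and record the total-protein stain. Uneven loading could otherwise resemble a response.
6. Probe for PAR and capture an unsaturated image. Measure the same high-molecular-weight region in every lane, because PAR appears as a smear.
7. Subtract background, divide by total protein, and compare each treated lane with vehicle. A stronger smear that the PARP inhibitor prevents shows that the batch makes PAR after damage.
8. If the smear is missing, check the peroxide and antibody, then repeat with PARG inhibitor present during treatment. Rapid turnover can keep PAR below a blot's detection limit.

Record a responding batch as having passed. Write the assay type beside the dose, so that the next user knows it was chosen for blotting.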